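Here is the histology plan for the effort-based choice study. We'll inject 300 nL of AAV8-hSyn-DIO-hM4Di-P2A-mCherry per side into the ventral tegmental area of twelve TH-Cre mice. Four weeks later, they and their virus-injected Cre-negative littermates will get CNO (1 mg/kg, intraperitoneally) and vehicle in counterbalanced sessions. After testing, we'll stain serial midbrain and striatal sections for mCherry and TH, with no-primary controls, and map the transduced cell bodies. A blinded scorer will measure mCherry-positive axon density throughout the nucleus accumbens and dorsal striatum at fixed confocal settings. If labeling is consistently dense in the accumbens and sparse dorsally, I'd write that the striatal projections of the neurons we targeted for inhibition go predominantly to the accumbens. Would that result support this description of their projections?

Because your construct uses P2A, mCherry is made as a separate protein that can fill the axons of cells expressing hM4Di. It won't tell you where the receptor sits, but your sentence concerns where those cells project, and a soluble fill suits that purpose. It also means that uneven receptor trafficking shouldn't make a dorsal projection disappear.

Sparse dorsal labeling could arise if the marker failed to reach or reveal thin axons there. Four weeks of expression followed by antibody staining makes that unlikely, especially with bright accumbens fibers in the same sections. Sampling throughout both regions protects against missing a dorsomedial patch, while blinding and fixed settings keep the comparison fair.

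On the accumbens side, autofluorescence and nonspecific secondary binding would show in your no-primary controls, and the injected Cre-negative littermates should reveal primary antibody background or Cre-independent expression. Some labeled axons will be passing through toward the olfactory tubercle or cortex, but I wouldn't expect those to produce a dense network throughout the nucleus. You also aren't claiming synapse counts. The dorsal striatum is larger, so a modest density difference could misrepresent total axon distribution, but the consistently stark contrast you describe should outweigh that.

TH-Cre lines can label midline neurons that make little or no dopamine, and 300 nL could spread into the medial substantia nigra. Either would matter if you were claiming a purely dopaminergic VTA population. Here, those cells would express hM4Di too, so they belong among the neurons you targeted, and your TH staining and cell body maps will describe them. Substantial nigral spread should add dorsal labeling, working against your proposed result. Likewise, projections to the cortex or amygdala don't contradict a statement confined to the striatum, and you aren't attributing the behavioral effect specifically to accumbens terminals.

So yes, I'm confident that result would support your description. Go ahead with the histology as planned, and use the sentence as written if the pattern holds.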